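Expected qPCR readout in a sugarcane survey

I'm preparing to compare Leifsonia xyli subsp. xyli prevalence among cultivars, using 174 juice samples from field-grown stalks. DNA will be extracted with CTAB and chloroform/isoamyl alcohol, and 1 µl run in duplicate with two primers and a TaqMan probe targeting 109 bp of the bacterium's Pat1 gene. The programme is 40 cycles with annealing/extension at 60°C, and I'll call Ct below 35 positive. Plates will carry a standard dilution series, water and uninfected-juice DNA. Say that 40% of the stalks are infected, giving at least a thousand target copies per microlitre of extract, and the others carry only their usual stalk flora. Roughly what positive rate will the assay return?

If I imagine this survey returning the wrong prevalence despite good standards and clean negatives, I have to look at what varies among field samples, because the plate controls cannot represent every stalk.

One possibility is that some stalks carry organisms absent from the uninfected-juice control, and that the primers amplify their DNA. Amplification alone would not be enough, though. A false signal needs both primers to bind in the right arrangement at 60°C and the probe to recognise the sequence between them, efficiently enough to cross threshold before cycle 35. Related bacteria can carry Pat1-like genes, but a shared gene family does not imply close matches at all three sites. Adding five percentage points would take about nine of the roughly 104 uninfected samples carrying such a template. That seems unlikely for ordinary stalk flora, and the juice control already tests host DNA.

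The opposite failure would be inhibition by polysaccharides or phenolics, which clean standards would not reveal. A thousand copies should give a Ct of roughly 27 to 30, so the weakest positives would have to be delayed by five to eight cycles, equivalent to at least a thirtyfold loss. With CTAB and chloroform cleanup and only 1 µl of template, a small delay is plausible, but widespread suppression on that scale is not. Extraction losses are already accounted for, since the stated copy number is in the extract.

Carryover between stalks during juice collection could also escape the plate controls. Ordinary cleaning of tools should keep this to an occasional late signal, and under the stated premise the uninfected samples contain only their usual flora.

I would expect a positive rate of about 40%, or roughly 70 of the 174 samples. Infected samples should mostly cross at about cycle 30 or earlier, and uninfected ones should remain undetected or beyond the cutoff.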